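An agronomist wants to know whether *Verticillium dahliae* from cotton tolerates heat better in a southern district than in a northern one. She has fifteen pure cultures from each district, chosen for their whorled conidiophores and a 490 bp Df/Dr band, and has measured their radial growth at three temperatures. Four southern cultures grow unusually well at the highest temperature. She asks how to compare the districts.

The cultures entered this comparison on appearance and a Df/Dr band alone, so they may include more than one species.

**1. How could that change her conclusion?**

*Gibellulopsis nigrescens* also inhabits cotton, looks similar and can give the same band, as can *V. isaacii* and *V. longisporum* A1/D1. A few misnamed cultures could make a species difference look like regional adaptation. Growth rates cannot settle their identity.

**2. What should she do first?**

She should sequence all thirty with ITS1/ITS4, align clean reads with authenticated references for the ten *Verticillium* species and *G. nigrescens*, trim them equally and make a bootstrapped tree rooted on *Gibellulopsis*. Because *V. longisporum* can carry *V. dahliae*-type ITS, she also needs A1f/A1r PCR with a working positive control.

**3. Which cultures belong in the district comparison?**

She should compare growth using only those that cluster with *V. dahliae* and lack the 310 bp A1 band. Ambiguous cultures await an actin or elongation factor 1-alpha sequence. Any fast growers that pass stay in.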